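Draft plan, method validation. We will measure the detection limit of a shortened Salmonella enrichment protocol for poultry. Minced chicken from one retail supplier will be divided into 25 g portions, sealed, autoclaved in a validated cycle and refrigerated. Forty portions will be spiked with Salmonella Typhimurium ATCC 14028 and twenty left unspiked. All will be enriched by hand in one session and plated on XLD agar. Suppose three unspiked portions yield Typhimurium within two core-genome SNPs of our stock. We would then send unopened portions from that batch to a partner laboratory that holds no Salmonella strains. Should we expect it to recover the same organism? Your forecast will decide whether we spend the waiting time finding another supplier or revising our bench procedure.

Three positives among twenty unspiked portions of retail chicken would ordinarily make me suspect the meat. Raw poultry often carries Salmonella, unevenly distributed, which is why a positive blank usually prompts a search for a cleaner supplier. That reasoning depends on the meat still carrying its original living flora, however, and these portions were sealed and then autoclaved in a validated cycle.

Could something have survived? Salmonella forms no spores, and although fat offers some protection against mild heating, it would not protect cells in a 25 g portion through a proper autoclave cycle. Leftover DNA cannot explain the result either, because colonies grew on XLD. Other organisms can mimic Salmonella on that agar, but sequencing has settled the identity.

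The sequence also points to a source. A strain from the supplier would be very unlikely to fall within two core-genome SNPs of the very stock being used in the room. ATCC 14028 has a poultry origin, but that gives me little reason to expect a nearly identical organism in today's mince. A difference of two SNPs is comfortably compatible with subculturing or variant-calling noise.

Meanwhile, there is an easy route from stock to blanks. Forty spiked portions are handled by hand in the same session, and their enrichments reach such densities that a droplet on a glove or pipette barrel could seed a neighbor. With competing flora killed, even a few transferred cells should flourish. Mislabeling would give the same result and is also a bench problem. Contamination through faulty seals during storage could reach the unopened portions, but it requires both a leak and contact with the stock before the session, so I give it little weight.

I expect the partner laboratory to recover no Salmonella, and I am very confident of that. Keep the supplier and spend the wait revising the bench procedure, physically separating spiking from the handling of other portions and enrichments. Then repeat the detection-limit run with blanks interspersed, since the same carryover could have turned some low-dose portions positive and made the shortened protocol look too sensitive.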